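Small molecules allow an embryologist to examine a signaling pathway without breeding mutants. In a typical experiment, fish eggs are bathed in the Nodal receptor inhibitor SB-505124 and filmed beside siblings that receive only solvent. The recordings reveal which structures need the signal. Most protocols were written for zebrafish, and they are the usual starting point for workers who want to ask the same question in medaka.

With medaka, withhold the inhibitor until the blastula stage. Treatment during cleavage, although effective in zebrafish, makes medaka embryos disintegrate. Incubate the eggs at 28 °C until their morphology shows stages 10–11, usually 6–8 hours after fertilization. Then, before gastrulation begins, add 7.5 µM SB-505124 and leave it on. By late segmentation, expect whole embryos with missing somites, severely abnormal central nervous systems and often a single eye. Because this guidance rests on a single strain, try it on a small clutch first, recording survival separately from defects.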